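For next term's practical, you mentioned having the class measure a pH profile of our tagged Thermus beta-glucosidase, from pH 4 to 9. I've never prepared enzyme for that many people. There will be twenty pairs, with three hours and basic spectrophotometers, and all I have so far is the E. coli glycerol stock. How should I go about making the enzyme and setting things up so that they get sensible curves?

Make one batch ahead of time, purify it by heating and Ni-NTA (assuming a His tag), and use a stopped assay with p-nitrophenyl beta-D-glucopyranoside (pNPG). One litre of culture should be ample.

1. Streak the stock on selective agar and grow a colony overnight. Inoculate 1 L of LB with antibiotic, grow to an OD600 of 0.6 and, for a T7 or lac system, induce with 0.5 mM IPTG overnight at 25 °C. Harvest and freeze half the cells as a reserve.
2. Sonicate the rest in 30 mL of 50 mM phosphate, 300 mM NaCl, pH 7.5. Heat at 70 °C for 20 minutes and spin hard.
3. Bind to 2 mL of resin, wash with 20 mM imidazole and elute with 250 mM. The column matters because heated lysate still contains host material that can precipitate at pH 4 to 5, dragging enzyme down and distorting the curve. Dialyse into 10 mM phosphate, 100 mM NaCl, pH 7, and refrigerate, or freeze aliquots in 20% glycerol.
4. Prepare citrate-phosphate buffers at pH 4, 5, 5.5, 6, 7 and 8, and glycine at pH 9, checking them at assay temperature. Avoid Tris, which inhibits many glycosidases.
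5. Have students warm 400 µL of buffer with 50 µL of 20 mM pNPG to 65 °C, then add 50 µL of enzyme. After exactly 10 minutes, they add 1 mL of 1 M sodium carbonate and read at 405 nm. This stops the reaction and makes the colour independent of assay pH.
6. Rehearse the whole series, choosing an enzyme dilution that gives an absorbance near 0.8 at the optimum and half that at five minutes. Also hold enzyme at pH 4 and 5 under assay conditions, spin, and check that activity remains in the supernatant when assayed at the optimum. If it pellets, try purifying the reserve without heating, in case the heat step has made it less soluble in acid.

Duplicates plus an enzyme-free blank at each pH make 21 tubes per pair, which fits comfortably into three hours with starts staggered by 30 seconds. Allow 40 mL each of diluted enzyme and substrate, and 700 mL of carbonate. Dilute the enzyme that morning, and pool the class results as percentages of each pair's maximum so everyone gets a usable curve.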